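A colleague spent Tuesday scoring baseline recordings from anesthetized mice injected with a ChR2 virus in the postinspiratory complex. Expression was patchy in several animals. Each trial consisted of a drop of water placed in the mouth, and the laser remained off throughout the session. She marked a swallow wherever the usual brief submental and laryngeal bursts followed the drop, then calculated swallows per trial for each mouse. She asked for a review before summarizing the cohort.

Her scoring is appropriate. Patchy expression becomes a concern when light drives a sparse, uneven set of neurons in this region. Both muscle groups may then fire with the laryngeal peak first, in bursts that stay inside the pulse and lengthen with it. Such events need a separate category because they are easily counted as swallows.

Here the laser was off. Water triggered the reflex through its normal sensory route, which does not depend on how many neurons carry ChR2. There was no partial optical recruitment, so an extra response category or a regression on pulse length would serve no purpose.

She should finish as planned. That means checking the marked traces for movement artifacts, using the same response window throughout, and averaging within each mouse before summarizing the group. Any animal that failed to swallow deserves a look at its anesthesia record, since excessive depth can suppress the reflex. The mice with patchy labeling can stay in the baseline summary with all the others.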